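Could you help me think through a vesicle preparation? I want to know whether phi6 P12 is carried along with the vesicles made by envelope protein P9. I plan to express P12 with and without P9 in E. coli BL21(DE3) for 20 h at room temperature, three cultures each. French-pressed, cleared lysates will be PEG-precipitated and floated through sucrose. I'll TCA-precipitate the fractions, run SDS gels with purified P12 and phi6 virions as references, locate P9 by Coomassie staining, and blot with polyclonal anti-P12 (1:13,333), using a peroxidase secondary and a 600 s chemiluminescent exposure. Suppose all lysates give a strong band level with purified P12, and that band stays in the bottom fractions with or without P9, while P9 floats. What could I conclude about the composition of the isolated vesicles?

Your blot responds to anything near P12's size that the serum binds, so the first question is whether the lysate band is really P12. A polyclonal serum can recognise E. coli proteins, especially over a 600 s exposure, and every culture in your design carries the P12 construct. If expression had failed, a comigrating host protein could give the same bottom-fraction pattern. A strong band exactly level with purified P12 makes that the less likely reading, and an empty-vector lysate would check it. Moreover, cross-reactivity adds signal, so it could not erase P12 from the floating fractions, and the purified standard shows that the antibody detects the real protein.

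Could P12 be in those fractions but hidden? Dilute material can be recovered poorly by TCA, but Coomassie-visible P9 in the same precipitates shows that vesicle protein reached the gel. A working chemiluminescent blot is normally much more sensitive than Coomassie, so P12 at anything approaching P9's abundance should be obvious. Trace amounts could escape detection, and a dilution series of purified P12 would put a number on that limit.

The remaining possibility is that P12 binds loosely and comes off during lysis, PEG precipitation or flotation. That is plausible for a protein acting transiently in envelope assembly, but it limits what you can say about events inside the cell, while leaving the composition of the final preparation unaffected.

You could therefore conclude that the isolated P9 vesicles contain no detectable P12, and that P12 is not a substantial, stably associated component under these conditions. Its staying at the bottom with or without P9 is what you would expect of protein that is not carried with the membranes, and it fits P12 being a nonstructural protein. It could still help the vesicles form without remaining in them.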